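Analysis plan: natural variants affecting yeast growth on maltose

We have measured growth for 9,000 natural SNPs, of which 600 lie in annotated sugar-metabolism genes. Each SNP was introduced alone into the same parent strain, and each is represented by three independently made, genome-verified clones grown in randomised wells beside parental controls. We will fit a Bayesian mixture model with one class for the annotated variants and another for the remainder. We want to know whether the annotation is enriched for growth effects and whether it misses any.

Effects in a large remainder class can mislead when its SNPs are in linkage disequilibrium with causal variants inside the annotation. The model can then credit small effects to those substitutes, and simulations on the actual genotypes are needed to interpret the split. Here each strain differs from the parent at one site. No outside variant travels with an annotated one, so we will use the standard analysis.

1. We will adjust for plate effects, run several independent chains and check convergence.
2. We will tabulate mean counts by class and effect-size component.
3. We will divide the annotated non-zero count by 600 and the remaining non-zero count by 8,400. The ratio of these rates, with its credible interval, will measure enrichment.
4. We will list outside variants that have high inclusion probabilities and consistent effects across their clones.

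The listed variants will be reported as growth effects that the annotation missed. Variants whose effects are too small to separate from assay noise will be reported as unresolved.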